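A marker overstates success whenever it can appear without everything that success requires.

Ethidium uptake is used to show that a cell's P2X7 receptors open large pores. However, this small dye also enters, by an unknown route, cells that exclude larger dyes, so pore formation is overcalled.

Similarly, algae stored in darkness can keep a reassuring fluorescence ratio while photosynthetic electron transport is undetectable. The ratio describes the potential of the remaining machinery, without making it work under sustained light.

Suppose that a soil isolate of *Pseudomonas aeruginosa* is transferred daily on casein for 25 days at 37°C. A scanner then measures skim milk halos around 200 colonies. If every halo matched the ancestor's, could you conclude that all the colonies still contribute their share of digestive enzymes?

Only part of the task is measured, so defects in the remainder would pass unnoticed.

| Marker | Claim | Left untested |
|---|---|---|
| Ethidium | Large pore | Larger molecules entering |
| Fluorescence | Photosynthesis | Sustained electron flow |
| Halo | Cooperation | Digestion of peptides |

You could therefore declare a population free of cheaters when it has many.

**Remember:** in strain PAO1, rpoS mutants have normal halos but cheat on a secreted aminopeptidase, reaching up to 25%. Suspect them in the soil strain too.

**Check:** replicate all colonies onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source. Flag those growing marginally or not at all by 24 hours. Revalidate this proxy in the new strain by sequencing rpoS in both flagged isolates and apparent cooperators, growing them alone on casein, and competing them 1:99 against a cooperator.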